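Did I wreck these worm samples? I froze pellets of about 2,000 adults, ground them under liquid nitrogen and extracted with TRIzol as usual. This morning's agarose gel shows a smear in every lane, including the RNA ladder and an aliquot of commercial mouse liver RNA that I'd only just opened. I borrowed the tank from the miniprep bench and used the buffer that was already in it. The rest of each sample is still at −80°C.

Your samples are very probably fine. The ladder and the fresh mouse RNA smeared too, which points to the gel run. Miniprep resuspension buffer contains RNase A, so that tank and its used buffer could easily have degraded everything after loading.

Use an RNA-only tank if you can find one. Otherwise, wash the tank, tray and comb with detergent, treat them with RNaseZap or soak them for ten minutes in 3% hydrogen peroxide, and rinse well with RNase-free water. Make a new 1% gel and fresh running buffer, and open new loading dye, since that also touched every lane.

Run just the ladder and mouse RNA first. If they look sharp, thaw your samples on ice and load 300 to 500 ng of each in formamide dye, after five minutes at 70°C and a quick chill. About 30 minutes at 5 V/cm should show two crisp rRNA bands, with the upper one brighter.

If the controls still smear, bypass the gel with a Bioanalyzer or TapeStation. You'd only need to extract again if the worm RNA smears beside intact controls. While the tubes are thawed, set aside small aliquots so that further checks don't cost you another thaw.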